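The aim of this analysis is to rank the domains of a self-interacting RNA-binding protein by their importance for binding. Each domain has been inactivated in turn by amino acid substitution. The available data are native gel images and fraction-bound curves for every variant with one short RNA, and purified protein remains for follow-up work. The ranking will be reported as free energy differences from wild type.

Size every variant's RNA complex before ranking the domains. Use gel filtration at three or more protein concentrations covering the binding transition, alongside each component alone. Inactivating a domain can yield a weaker-binding but larger, slower complex, so even a solitary band cannot be assumed to be 1:1.

Treat mass that increases with concentration as probable multimerization, which would mix assembly effects into a ranking based on Kd. Rank by ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only those variants sharing the wild-type stoichiometry. List the others separately with their sizes and apparent Kd values.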